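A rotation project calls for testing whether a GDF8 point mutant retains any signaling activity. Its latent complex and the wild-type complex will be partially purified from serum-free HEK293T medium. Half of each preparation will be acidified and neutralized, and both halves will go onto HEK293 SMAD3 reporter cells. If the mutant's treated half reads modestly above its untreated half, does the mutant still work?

The natural first move is to subtract untreated from treated. Writing out the contributions, taken as additive for illustration, shows why that fails:

Untreated = baseline + already active ligand.

Treated = baseline + already active ligand + released ligand + acid background.

The difference is released ligand plus acid background. In this producer and reporter system, that last term appears even with empty vector, so a dead mutant can give a positive difference.

You therefore need a preparation lacking the ligand terms. Purify empty-vector medium identically, give it the same hour at pH 2.5, neutralize, and assay at the mutant's dilution. Include untreated mock and treated buffer, exchanging the buffer and repeating if the latter signals.

Also compare activated mutant and mock with and without 100 nM GASP1. This antagonist blocks ordinary GDF8 while sparing the background, and it should silence your pure GDF8 control. Its grip on a new mutant is less certain, so give the mock most weight.

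If the mutant clearly exceeds the mock and GASP1 removes the excess, call it active. If background could explain the response, repeat without acid on reporters expressing the activating protease TLL2, with mock, GASP1 and no-TLL2 wells.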